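Whatever we attach to a protein becomes part of the surface that its neighbours encounter.

Take an overproduced mutant kinase that crowds into the tips of cilia when fused to green fluorescent protein. With a red tag, that crowding vanishes. Possibly the green protein clings to itself wherever the mutant becomes concentrated.

Or take a pair of small fungal proteins that can do each other's job. One tolerates a tag, while the other, tagged identically, is secreted to the right place but is useless. We don't know why. These cases need not share a mechanism, but in each, labelling changes the behaviour under study.

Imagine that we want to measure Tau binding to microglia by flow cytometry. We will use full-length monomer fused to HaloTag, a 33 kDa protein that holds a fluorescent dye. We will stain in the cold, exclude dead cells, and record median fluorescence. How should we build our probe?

We too will see only the decorated molecule, whose contacts may differ from the original's. HaloTag takes the place of those tags, and binding takes the place of location or activity. We could gain a false signal, as with the kinase, or lose a real one, as with the fungus.

What is known of Tau points towards loss, making microglia seem short of receptors. The enzyme APEX2 on its N-terminus can eliminate binding to neuroblastoma cells, heparin-binding repeats notwithstanding, probably by blocking a region near that end. With HaloTag and microglia, we can only suspect the same.

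So favour the C-terminus, but make both orientations and free HaloTag. Titrate them around 200 nM for 30 minutes at 4 °C, wash cold, correct for dye loading, and subtract the free tag signal. Keep the orientation whose binding grows with dose, and if both stay flat, try untagged Tau.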